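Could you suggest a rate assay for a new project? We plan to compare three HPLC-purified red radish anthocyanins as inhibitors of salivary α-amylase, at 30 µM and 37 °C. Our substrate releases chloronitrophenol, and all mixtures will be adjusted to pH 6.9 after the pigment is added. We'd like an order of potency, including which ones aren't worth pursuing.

Leftover acid from HPLC is the usual worry, but adjusting the final pH takes care of that. I'd think more about detecting a product while it is still mixed with a botanical isolate. Such mixtures can change the signal per unit of product, and leaving out the enzyme won't expose this, since it leaves out the product too.

If you read at 405 nm and a radish isolate intensified the yellow, you would overestimate amylase activity and might abandon a useful compound. Black carrot preparations can mask their inhibition at that wavelength despite HPLC purification, possibly through accompanying compounds. The evidence across labs is mixed, so for radish it's something to test.

I would use single-injection calorimetry, at least for everything that looks inactive optically. Load 1 mM substrate, with or without 100 µM pigment, and inject enzyme to about 5 nM, using enough for inhibited runs to finish. Check that total heats agree. Divide power by total heat and multiply by starting substrate concentration to get the rate. Then run both methods at 30 µM, and if only the heat measurement shows inhibition, take your order of potency from it.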